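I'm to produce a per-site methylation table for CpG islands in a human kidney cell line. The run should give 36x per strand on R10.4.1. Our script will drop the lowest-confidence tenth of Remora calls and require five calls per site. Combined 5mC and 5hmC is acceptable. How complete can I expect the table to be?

I can't answer from mean depth, because the filter hits islands disproportionately. It could cost about a tenth of their sites, though evidence for that figure is thin, so I need my own count. I'll fix the threshold genome-wide and, for each genomic context, count sites with at least five calls before filtering but fewer after. Sites already short get a separate column. If few island sites drop out, I'll proceed and report them. If many do, I'll use Rockfish, which keeps every call, since I needn't distinguish the two modifications.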